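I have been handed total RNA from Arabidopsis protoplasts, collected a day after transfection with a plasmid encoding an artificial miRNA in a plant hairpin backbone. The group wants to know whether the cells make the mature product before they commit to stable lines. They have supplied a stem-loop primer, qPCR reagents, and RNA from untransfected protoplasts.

A quick run could declare the hairpin processed when I am really detecting the plasmid that encodes it. That false signal mostly needs reverse transcriptase, so omitting the enzyme would wrongly reassure me. I will split each preparation, give half DNase and half a mock incubation, and reverse transcribe both. With ΔCt defined as target Ct minus reference Ct, 2^(ΔCt treated − ΔCt mock) estimates the exaggeration. Evidence covers few assays, so I will also test ours on pure plasmid, digested and undigested. My answer will rest on the digested RNA.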